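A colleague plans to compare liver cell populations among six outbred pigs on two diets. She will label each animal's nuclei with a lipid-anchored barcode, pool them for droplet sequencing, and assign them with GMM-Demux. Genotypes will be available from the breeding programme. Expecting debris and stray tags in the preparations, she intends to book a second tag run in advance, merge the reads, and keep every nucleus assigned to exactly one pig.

Use demux_tags or deMULTIplex2, and examine the first run before booking another. GMM-Demux and HTODemux have an optimal tag depth beyond which they increasingly reject singlets as doublets. This occurs in CellPlex-tagged lung tumour cells and could extend to pig nuclei. Depth might lift background into a second positive when tags are judged separately, or untuned thresholds might break down only where background is heavy.

She should run GMM-Demux and the new caller on one barcode list at 1%, 10%, 50% and 100% of tag reads. A doublet fraction that continues upward while the other flattens points to overcalling. The genotypes will show whether the disputed droplets contain one pig or two.

She should also confirm that the replacement catches mixed-animal droplets without leaving too many nuclei unassigned. I would avoid default hashedDrops, which can assign almost nothing in noisy data, and hashSolo, which can accept most real doublets.

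A messy preparation may yet repay deeper sequencing. I would approve the first run now, and the second only if assignments are still improving with all reads included.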